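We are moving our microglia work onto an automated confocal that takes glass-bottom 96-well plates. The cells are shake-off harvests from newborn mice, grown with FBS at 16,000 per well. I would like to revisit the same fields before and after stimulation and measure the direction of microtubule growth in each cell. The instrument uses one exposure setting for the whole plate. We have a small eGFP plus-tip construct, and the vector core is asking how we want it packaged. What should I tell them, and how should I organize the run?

Ask for single-stranded AAV-DJ, which the core may list as AAV2/DJ, with CBh driving your construct. Then reserve the instrument for two days after adding virus. The reputation of microglia might steer you toward an evolved capsid and a week of incubation, or toward mRNA. In serum-grown neonatal mouse cells, however, this stock capsid gives prompt, low and homogeneous expression, which suits a fixed exposure.

Coat the wells with collagen IV and use DMEM containing 10% FBS and 10 ng/mL CSF-1. Fit the entire run into the four days after seeding.

Dose at an MOI of 5 × 10^4 genomes per cell, using volume = cells × MOI ÷ titer. One well takes 8 × 10^8 genomes, or 0.4 µL at 2 × 10^12 genomes/mL. Dilute enough for all wells in medium so that you can pipette it accurately.

Make the first plate from every lot a pilot, because the method rests on a single group's work and has had uneven success in other hands. Bracket the dose threefold in each direction, count green cells at 48 hours, and select the smallest dose at which your instrument follows separate comets in five-minute movies. Faintness alone is no reason to go higher.

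Set aside untreated, virus-only and LPS control wells for qPCR of Il1b, Nos2 and Ptgs2, pooling wells if RNA is scarce. Expect only LPS to raise these markers, but remember that subtler effects, including interferon signaling, remain possible.

On imaging day, film the baseline and give some transduced wells 5 µg/mL LPS to verify responsiveness. Look for more outward growth after roughly an hour and the most tracks near four hours.

If the pilot disappoints, revisit specialized capsids or mRNA. They also deserve consideration for human, adult or serum-free cells and for microglia within tissue.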